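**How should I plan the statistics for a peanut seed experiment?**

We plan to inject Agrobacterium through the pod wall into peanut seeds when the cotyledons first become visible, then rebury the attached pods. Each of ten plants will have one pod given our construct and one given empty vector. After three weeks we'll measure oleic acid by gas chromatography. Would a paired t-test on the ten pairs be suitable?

**Best answer**

Your test assumes that samples injured at a very early stage will all be there weeks later. Developing tissue sometimes dies after such handling, possibly because it is still dividing. Pairing magnifies the loss, since either death breaks a pair.

If young peanut seeds are this sensitive, you could have no complete pairs. Even 40% survival, with independent losses, leaves only one or two. Unequal survival between treatments could also bias the comparison.

I can only suspect this for peanut, which stores its oil in cotyledons. In castor, endosperm injection 20–30 days after pollination aborts nearly every seed within 20 days. The workable age there is about 40 days, when oil synthesis is fastest, and even with dilute bacteria and a pressure-release hole, 50–60% are lost.

So find peanut's own window first. Inject at your proposed stage and at two later stages spanning rapid oil filling, and count expressing survivors after the full three weeks. Take the earliest stage that gives enough. Then inject several pods per treatment on each plant, scaled to those losses, report abortion for both treatments, and pair the plant means.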